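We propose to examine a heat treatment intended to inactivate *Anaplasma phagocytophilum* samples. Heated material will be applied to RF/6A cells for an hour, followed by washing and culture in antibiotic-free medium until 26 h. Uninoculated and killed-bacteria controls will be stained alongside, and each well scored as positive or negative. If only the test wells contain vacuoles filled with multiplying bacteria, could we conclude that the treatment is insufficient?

Review: I paused at the single endpoint, because turnover during a long incubation can erase much of an early signal. That misleads when the conclusion rests on how much signal remains. It would matter for a titer here, since vacuoles begin emptying at about 18 h and seeding others, leaving untreated counts about fourfold low at 26 h.

The same turnover may well occur in these wells, but the proposed inference needs only a positive score. A primary vacuole full of multiplying bacteria shows that something survived. A secondary one shows it equally well, because it must descend from a primary infection. Release cannot create live bacteria in a well that received none. I support running the test as written and rejecting the heat treatment if those vacuoles appear.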